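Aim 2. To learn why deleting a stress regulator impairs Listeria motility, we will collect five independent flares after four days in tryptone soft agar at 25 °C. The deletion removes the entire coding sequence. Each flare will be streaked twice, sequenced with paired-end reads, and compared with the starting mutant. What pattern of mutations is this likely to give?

Colleague's comments: Many readers will ask about simple revertants, but a gene that is wholly gone cannot mutate back. I am more interested in the fact that the contest continues after the defect is overcome. A selection with no finish line keeps enriching whatever performs better, so its products record adaptation to the test along with any rescue.

Each flare may accordingly have two changes, one relieving the stress defect and one that probably just speeds spreading. The first could differ from flare to flare, while the second keeps landing in the same gene. Compared only with the starting mutant, that gene would look like your answer, and the suppressors like passengers.

Mutation in all five flares is not enough, because even swimming-proficient Listeria can acquire changes in the switch gene fliM over this period. The evidence is slight, so find out what your own plates select. Add two or more independent wild-type lineages, incubated and picked alongside the flares, and sequence them and their ancestor. Set aside genes newly mutated in both backgrounds, and look for a pathway uniting what remains. Call these candidates until you have rebuilt them in the unselected mutant, with and without the shared change.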